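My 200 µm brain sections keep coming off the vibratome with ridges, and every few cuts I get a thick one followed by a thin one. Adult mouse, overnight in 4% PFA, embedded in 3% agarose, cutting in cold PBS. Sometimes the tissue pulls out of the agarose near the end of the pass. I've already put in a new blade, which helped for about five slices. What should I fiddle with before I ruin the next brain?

My best bet is that the brain is moving under the blade. Alternating thick and thin slices, together with tissue pulling out, suggest that it flexes away on one pass and gets overcut on the next. Before cutting, nudge the mounted block with forceps and watch whether the brain shifts within the agarose or the whole block rocks.

- If the brain shifts, improve the embedding. Rinse off the PFA, peel away loose meninges and blot the surface well, since a wet film stops agarose gripping. Use 4% low-melting agarose at about 40 °C, roll the brain gently through it, and let it set completely.

- If the block rocks, make it shorter and broader. Trim it to under a centimetre tall with a flat base, leaving 2 to 3 mm of agarose around the tissue. Use a thin film of superglue on a dry plate, ideally bonding a cut face of the brain directly.

- If both are solid, check the machine. Tighten the blade clamp and specimen holder, clear away dried glue, and run the vibration calibration if your model has one. Ridges that persist in plain agarose point to the machine or its settings.

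- Slow the advance in any case. Start around 0.2 mm/s with 1 mm amplitude and the manufacturer's recommended blade angle, and set the cutting window so the blade clears the whole block.

The new blade's brief benefit could mean that it is hitting glue, or that sharpness was masking the movement, so keep glue off the sides of the block. Overnight fixation is normally enough after a good perfusion, but give a soft, pink or immersion-fixed brain another day if your staining tolerates it.

Practise on what remains of this brain, which you can peel out and embed again. If it still escapes, embed in 10 to 12% gelatin and fix the block overnight in PFA, which holds tissue much more firmly.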